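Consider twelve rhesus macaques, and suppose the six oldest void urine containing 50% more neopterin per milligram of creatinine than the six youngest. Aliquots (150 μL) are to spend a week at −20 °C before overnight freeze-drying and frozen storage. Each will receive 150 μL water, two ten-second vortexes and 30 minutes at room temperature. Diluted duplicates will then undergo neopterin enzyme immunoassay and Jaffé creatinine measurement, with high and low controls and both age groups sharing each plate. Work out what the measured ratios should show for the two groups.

Both assays were developed for human fluids and rely on the analytes being dissolved, intact and above background. Neopterin and creatinine are the same molecules in macaques, so antibody recognition and picrate chemistry carry over. Macaque urine can be dilute, making Jaffé background more important, but that would have to differ substantially by age to distort this comparison. Dilutions that keep readings within range should suffice.

Freeze-drying additionally requires that both compounds stay in the tube and redissolve. Both are small and nonvolatile, with no folded structure to lose. Creatinine is readily soluble, and urinary neopterin is far below its solubility limit. Restoring the original volume, vortexing and waiting 30 minutes should recover both, even if some salts remain as sediment. Neopterin is light-sensitive, but a week frozen and brief handling away from strong light should cost little.

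Even some loss would scarcely affect the comparison. Equal fractional losses of both analytes cancel in each ratio, and a uniform loss of either cancels between groups. Erasing the difference would require the older animals' ratios to fall by a third relative to the younger animals', and nothing in this shared treatment suggests that.

The oldest six should therefore measure about 1.5 times the youngest six in neopterin per milligram of creatinine. Individual ratios should stay close to their original values, with rankings preserved except between animals close enough for ordinary assay error to swap them.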